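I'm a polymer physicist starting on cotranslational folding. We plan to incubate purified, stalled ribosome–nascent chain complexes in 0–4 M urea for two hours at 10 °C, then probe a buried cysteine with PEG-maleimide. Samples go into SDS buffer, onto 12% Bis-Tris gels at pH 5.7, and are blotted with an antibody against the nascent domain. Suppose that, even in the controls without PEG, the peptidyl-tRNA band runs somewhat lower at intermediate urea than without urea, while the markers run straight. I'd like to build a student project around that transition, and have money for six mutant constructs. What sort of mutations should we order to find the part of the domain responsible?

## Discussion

A mobility shift that survives SDS is my first puzzle. The detergent should erase most conformational differences, so the sample probably remembers its incubation through a covalent change. Straight markers argue against a general gel distortion, and residual urea should matter most at 4 M. Carbamylation by cyanate should also rise steadily with urea, and should be slight after two hours at 10 °C. Loss of the whole tRNA would give a large jump to the free chain, and the acidic gel protects that ester anyway.

An internal disulfide could speed migration if the domain has a second cysteine, though that should generally persist at higher urea. Proteolysis is possible too. But this band is partly RNA, and the antibody sees only the protein, so a shortened tRNA would look just like a faster version of the same species.

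Could urea cause that? It acts on the ribosome as well as the domain. If these are E. coli ribosomes, they can carry RNase I through purification, held latent on the small subunit and released when the particle is disturbed. Moderate urea could free the nuclease and expose the tRNA, while higher concentrations could suppress its activity. That would produce a shift confined to intermediate urea, with no folding transition required.

I think tRNA trimming is the most likely explanation, although I am less sure of the enzyme. I would test it by repeating the series and digesting half of each sample thoroughly with RNase A afterward. If the released chains all run together, the difference lay in the RNA, whereas a surviving shift would point to the protein.

I would order no mutants yet, since they would probably be mapping a nuclease artifact. If the test confirms trimming, I would remake the complexes with ribosomes from an RNase I deficient strain before interpreting the PEG data.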